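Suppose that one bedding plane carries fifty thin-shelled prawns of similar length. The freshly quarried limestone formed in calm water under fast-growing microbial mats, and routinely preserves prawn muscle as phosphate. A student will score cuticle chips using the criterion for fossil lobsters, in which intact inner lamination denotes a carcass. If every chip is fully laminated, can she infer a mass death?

Weathering of the chips is the first worry, but freshly quarried rock largely removes it. What remains is that a standard set on thick shells is being applied to thin ones. A standard carries its original subjects' traits with it, and predicts them in others. Thus a chamber setting that gives one mouse strain fever-range temperatures overheats another, possibly because the second is hyperactive.

The trait assumed here is loss of inner cuticle before moulting. Prawn moults can keep their lamination, fine inner laminae included, although the evidence is slight and the reason unsettled. The student could report fifty deaths where every animal swam away.

Her result would not establish even probable carcasses. She should seek muscle under visible and 365 nm light, checking empty-looking bodies against spectra of local muscle and cuticle. Those with muscle are carcasses. Well-exposed bodies without it are moults, especially if only the carapace is missing, and the others stay indeterminate.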